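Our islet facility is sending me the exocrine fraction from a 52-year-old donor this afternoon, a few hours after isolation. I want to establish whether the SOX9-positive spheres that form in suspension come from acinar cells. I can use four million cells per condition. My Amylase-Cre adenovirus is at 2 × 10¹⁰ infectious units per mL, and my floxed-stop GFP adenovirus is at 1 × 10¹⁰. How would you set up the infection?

Infect tonight at 4°C and warm the cells tomorrow. The customary 37°C infection lets acinar identity slip during delivery, silencing the promoter you need for Cre. Cold preserves that identity long enough for an overnight exposure to pay off.

Settle the clusters through two PBS washes, then resuspend in cold Advanced RPMI with antibiotics, omitting serum. At 100 infectious units per cell, each condition needs 4 × 10⁸ units of each vector: 20 µL of Cre virus and 40 µL of reporter. Refrigerate until morning.

Wash, then transfer to non-adherent dishes at 37°C in medium with 5% fetal bovine serum, about 10 mL per 100 µL of settled cells. Feed on alternate days and score GFP per nucleus after five warm days.

Labelling may approach three cells in ten, but support for that figure is limited and suspension may give less. Check it against a warm overnight infection from this donor. Include reporter-only and constitutive GFP dishes, and verify acinar specificity early, before the labelled cells lose amylase and acquire SOX9.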